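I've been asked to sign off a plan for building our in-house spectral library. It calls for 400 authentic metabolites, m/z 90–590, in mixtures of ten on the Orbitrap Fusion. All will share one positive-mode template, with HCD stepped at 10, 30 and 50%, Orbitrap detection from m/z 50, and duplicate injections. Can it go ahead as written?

One template means the same scan floor for the smallest compound and the largest. Being allowed to enter a range doesn't tell me that the response is even across it. Wherever response falls away, the instrument's bias gets recorded as a property of the sample, and duplicates agree because they share it.

For this library, the small compounds would look fine and reassure me. Entries above about m/z 250 could be missing their large fragments and surviving precursor. I might blame collision energy, turn it down, and archive spectra that were worse still.

The particular thing to know about the Fusion is that useful HCD detection can end near five times the first mass, well short of the familiar fifteen. Inefficient transmission is probably responsible. The evidence is thin and other labs don't all agree, so I need to see it on ours before signing.

I'll acquire a small, a medium and a large standard from 50, 70, 85 and 100, leaving energy and ion filling alone, and compare the absolute intensities of their heavy ions. If those climb, the template gets the lowest start that preserves them, likely near 85. Compounds below 250 then get an additional scan from 50, and I'll test a higher start for any needing fragments well above 425.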